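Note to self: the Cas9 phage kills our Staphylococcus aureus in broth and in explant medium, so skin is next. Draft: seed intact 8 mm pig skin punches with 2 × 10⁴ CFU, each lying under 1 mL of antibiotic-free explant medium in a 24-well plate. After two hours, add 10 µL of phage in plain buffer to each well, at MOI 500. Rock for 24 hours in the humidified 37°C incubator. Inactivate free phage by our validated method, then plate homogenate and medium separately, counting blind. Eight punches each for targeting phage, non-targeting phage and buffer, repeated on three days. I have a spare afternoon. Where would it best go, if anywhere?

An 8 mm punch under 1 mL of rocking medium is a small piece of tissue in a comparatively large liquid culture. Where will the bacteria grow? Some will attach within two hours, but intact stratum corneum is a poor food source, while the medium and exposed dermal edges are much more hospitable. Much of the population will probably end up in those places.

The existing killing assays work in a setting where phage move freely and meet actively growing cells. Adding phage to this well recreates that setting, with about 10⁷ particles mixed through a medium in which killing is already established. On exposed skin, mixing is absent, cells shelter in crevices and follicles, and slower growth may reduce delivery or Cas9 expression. Does this draft depend on the phage coping with an exposed surface? It does not, because every punch stays under 1 mL of medium in a humidified incubator. The 10 µL of buffer mixes into the well and dilutes it by only about 1%. Nothing dries, and attached bacteria remain bathed in a medium in which the phage already kills. There is no reason to change the vehicle.

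The experiment asks whether guide-dependent killing persists with tissue present, and whether fewer bacteria end up on that tissue. That is a sensible next step, and adding only the skin makes a failure easier to interpret. Separate counts will show whether bacteria persist on the punch while the medium clears. A fall in both could partly reflect less reseeding from the liquid, so the result should be described as a reduction in submerged explant culture.

Non-targeting phage covers effects unrelated to the guide, inactivation prevents killing during processing, and blind counts over three days address bias and repeatability. Keep the afternoon, and run the experiment as drafted with the phage in plain buffer.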